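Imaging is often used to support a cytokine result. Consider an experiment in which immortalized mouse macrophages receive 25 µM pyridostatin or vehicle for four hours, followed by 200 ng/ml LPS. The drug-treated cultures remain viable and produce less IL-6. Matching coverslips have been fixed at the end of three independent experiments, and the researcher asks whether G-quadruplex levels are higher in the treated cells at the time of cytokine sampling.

Most people would stain the two sets of coverslips with BG4 and compare them directly, and here that is sound. Such a comparison misleads when LPS precedes pyridostatin or accompanies it, because the expected gain in fluorescence can then be lost despite an active compound. In this protocol the ligand has a four-hour head start, and an increase established beforehand is expected to survive stimulation. The control also has a matched vehicle pretreatment, and the cytokines were measured on the same schedule.

Proceed by staining each pair together and imaging at fixed settings. Determine the BG4 intensity of individual nuclei, then form the ratio of the drug group's mean to the control mean for every experiment. Values reproducibly greater than one indicate elevated G-quadruplex signal at sampling, although they do not identify the cause of the IL-6 reduction.

Knowledge of this order effect rests on a single cell line, so an unexpectedly flat result would warrant a ligand-only control. Total drug exposure exceeding four hours also calls for a separate assessment of DNA damage.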